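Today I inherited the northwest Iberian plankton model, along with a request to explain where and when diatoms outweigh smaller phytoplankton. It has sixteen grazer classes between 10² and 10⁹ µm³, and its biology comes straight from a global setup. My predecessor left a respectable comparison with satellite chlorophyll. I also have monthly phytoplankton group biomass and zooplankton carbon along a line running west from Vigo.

I am tempted to trust the chlorophyll and assume that upwelling takes care of the diatoms. But if all sixteen grazers have the same low-prey refuge, I could have sensible totals with cyanobacteria on top and diatoms last, even beside the coast. Small cells already win at nutrient uptake, and that refuge probably protects them too well. Moving a common threshold or broadening prey preferences is unlikely to fix this, so size dependence comes before any tuning.

First, I'll obtain F for each grazer by summing all its prey biomass, weighted by size preference.

Second comes the change that matters most. I'll set T = a·V^0.27 mmol C/m³, with V the grazer's volume in µm³ and a = 0.012. My smallest grazers will then feed down to about 0.04 mmol C/m³, while my largest stop near 3, giving big cells room to accumulate.

Third, I'll take the food above that level, X = max(F − T, 0).

Fourth, I'll compute specific ingestion as gmax·X/(X + k)·(1 − exp(−ΛX)) and allocate it across the prey. The maximum rate gmax and half-saturation constant k stay as they are, and Λ is 1 m³/mmol C.

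Fifth, I'll repeat the run with a = 0.025, which should favor larger plankton, and with a single threshold as my control. Nothing else will change.

To choose a, I'll use the Vigo line's offshore gradient in group biomass, its seasonal succession and its zooplankton-to-phytoplankton carbon ratio. The higher value might fit that ratio better, although 0.012 sits closer to the sparse feeding data.

I should stay cautious, since the scaling rests on one untuned regional model and awaits experimental confirmation. My largest diatoms may still die out, and I may lose some grazer classes, so I'll track both. I also can't say how prey switching or different zooplankton mortality would alter the answer.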